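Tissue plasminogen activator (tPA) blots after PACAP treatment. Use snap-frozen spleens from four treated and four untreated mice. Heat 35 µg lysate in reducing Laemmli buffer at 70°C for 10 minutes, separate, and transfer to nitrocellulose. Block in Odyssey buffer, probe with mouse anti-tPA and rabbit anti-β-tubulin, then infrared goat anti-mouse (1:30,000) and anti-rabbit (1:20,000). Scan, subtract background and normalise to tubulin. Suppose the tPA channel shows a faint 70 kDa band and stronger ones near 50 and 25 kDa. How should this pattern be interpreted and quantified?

Let's start with what the anti-mouse secondary can see. We have loaded mouse spleen, which contains plenty of immunoglobulin from blood and antibody-producing cells. Reduction splits IgG into heavy chains near 50 kDa and light chains near 25 kDa, and the secondary can bind these directly. IgG should greatly exceed tPA here, so diluting the secondary or subtracting local background won't solve this.

Could we instead be seeing cleaved tPA? Reduced two-chain tPA runs at roughly 30 to 40 kDa, so it fits this pair poorly. The faint 70 kDa band does fit single-chain tPA, although IgM heavy chain runs nearby and could contribute if the secondary recognises it.

We also have tubulin sitting almost on top of the IgG heavy chain. Separate infrared channels and a cross-adsorbed anti-rabbit secondary should make that a minor concern.

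So we read the 50 and 25 kDa bands as endogenous immunoglobulin and exclude them, neither adding them to total tPA nor calculating a cleavage ratio. We run the same lysates with both secondaries but no primaries, expecting those two bands to persist. If the 70 kDa band disappears, we quantify it alone as putative single-chain tPA, provided it is clearly above background, normalise to unsaturated tubulin, and compare the four mice per group. If it persists or is too faint, we switch to rabbit anti-tPA with total-protein normalisation, or use a directly labelled primary.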